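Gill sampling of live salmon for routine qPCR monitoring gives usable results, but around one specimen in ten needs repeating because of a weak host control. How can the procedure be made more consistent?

The likeliest cause is variation in how much epithelium is collected, with some swabs picking up mainly mucus and water. I'd standardise collection first, then check handling and extraction.

1. Anaesthetise to a consistent depth, lift the operculum and let the water drain for a few seconds. A struggling fish is hard to swab reproducibly.
2. Use one type of flocked swab and one site, such as the front face of the second left arch, unless your programme specifies another. Roll it along the filaments five times, firmly enough to bend them without causing bleeding.
3. Snap the tip immediately into a prefilled tube and check that it is submerged. Lysis buffer matched to your kit is simplest. RNAlater also works, but cells shed into it can be lost if you extract only the swab.
4. Keep tubes chilled and out of the sun, and freeze them the same day where possible.
5. Vortex for 30 seconds or bead beat, digest with proteinase K if the lysate is viscous, and spin the liquid out of the swab. Add a fixed amount of an exogenous control before extraction.

To find your main cause quickly, rerun about ten weak extracts neat and diluted tenfold. A delay of about 3.3 cycles, or loss of an already faint signal, suggests too little material. A much smaller delay or an earlier Ct indicates inhibition, usually from mucus, blood or preservative salts, which dilution or an extra wash should fix. A late exogenous control without inhibition points to extraction losses.

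Also sort past failures by operator, site, fish size and extraction batch. Clustering by operator calls for a short side-by-side training session, while failures in small fish suggest trying a minitip swab.

Until the rate falls, take a second swab from the opposite side and store it, so that a repeat never means catching fish again. Below 5% is a reasonable target.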